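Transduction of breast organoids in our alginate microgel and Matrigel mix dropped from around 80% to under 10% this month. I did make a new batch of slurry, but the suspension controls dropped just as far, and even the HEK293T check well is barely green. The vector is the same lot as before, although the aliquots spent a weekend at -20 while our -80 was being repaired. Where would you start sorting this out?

Start with the vector, which most likely lost titer during that weekend. The suspension and HEK293T controls failed without any slurry, so the new batch can't explain the drop. Lentivirus keeps poorly at -20, particularly in a frost-free freezer, where small aliquots can partly thaw during defrost cycles. Your loss is large for two days, so ask whether they also thawed during either move.

The quickest test is to titer a suspect aliquot beside a GFP vector that never left -80, ideally the same lot. Seed about 50,000 healthy HEK293T cells per well in a 24-well plate, add tenfold dilutions with fresh medium and 8 µg/mL polybrene, and include an untransduced well. Read by flow at 72 hours, calculating titer from wells that are about 2 to 20% positive. Use this functional readout, because p24 and RNA assays also count dead particles.

If only the suspect aliquot is poor, replace the stock. With a loss of just a few fold, you could compensate with more volume, but falling from 80% to under 10% implies roughly fifteenfold or more. At that point, the extra volume may be toxic, and aliquots may vary. I'd request a new prep today so that you aren't waiting afterward.

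If both vectors fail, look for something shared across the wells, such as a new polybrene stock, changed medium or a dilution error. If both look fine by flow, check the microscope's GFP settings on a known green line, then repeat the organoid suspension control with the fresh reagents.

Once you have good vector, run a small comparison of the new slurry, any remaining old slurry and suspension before committing many organoids, since the bad vector could be hiding a batch difference. Store single-use aliquots at -80, split between two freezers, and use dry ice for future moves. Flag any other virus that shared the weekend at -20 for retitering too.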